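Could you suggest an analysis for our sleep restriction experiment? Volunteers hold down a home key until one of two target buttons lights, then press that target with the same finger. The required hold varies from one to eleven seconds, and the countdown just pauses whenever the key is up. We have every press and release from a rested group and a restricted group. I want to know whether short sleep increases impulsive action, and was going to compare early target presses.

Add a second main outcome: releases before the light that end in a quick return to the home key, with no target press. Your count captures only movements carried to completion. Abandoned ones take less effort and can be several times more frequent, so you could miss much of a sleep effect.

First, hide the group labels and plot release durations. Set cutoffs for switch bounce and long breaks, checking video if you have it, because a harsh filter will delete real releases.

Next, calculate each person's abandoned and completed responses per trial, allowing several in one trial. Plot both against scheduled hold, and fix a short versus long boundary before unblinding. Test group, hold length and their interaction, accounting for sex and repeated measures. Watch the long holds especially, and check that a few volunteers aren't driving any difference.

Report both outcomes. Your unpenalized countdown suits this approach, but its support comes from rats, so check how common each event is in your own logs. Measure restlessness independently if you need to distinguish it from impulsivity.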